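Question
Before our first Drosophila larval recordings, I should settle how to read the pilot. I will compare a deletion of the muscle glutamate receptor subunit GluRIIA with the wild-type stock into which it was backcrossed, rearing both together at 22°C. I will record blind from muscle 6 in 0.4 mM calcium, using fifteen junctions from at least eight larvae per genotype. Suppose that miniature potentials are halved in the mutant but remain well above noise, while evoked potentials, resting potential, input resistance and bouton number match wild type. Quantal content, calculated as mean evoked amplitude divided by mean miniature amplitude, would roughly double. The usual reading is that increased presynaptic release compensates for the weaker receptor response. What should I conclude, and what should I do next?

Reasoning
Let's see whether anything other than extra release could give half-sized minis with a normal evoked response. The deletion changes the receptor, so the first danger is that small events disappear into the noise. You say they remain well above it, and losing the smallest would inflate the mutant's mean mini anyway, making the doubling an underestimate.

The electrode can injure the muscle and make it leaky, but resting potential and input resistance match. Nonlinear summation compresses evoked potentials, so the absolute quantal contents may be somewhat low. However, equal responses from equal resting potentials need about the same correction, and the ratio between genotypes survives. As I know this synapse, the remaining GluRIIB-containing receptors desensitize faster, but that affects both kinds of event and would hardly enlarge the evoked one selectively.

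Could the stimulus recruit differently? Muscle 6 receives two excitatory motor neurons, and missing one mainly in wild type could mislead you. Yet blind recording with ordinary suprathreshold stimulation gives no reason for such a bias. Low calcium makes release sensitive to small errors in the saline, but both genotypes share that bath. Matching bouton numbers argue against a simply larger terminal, while backcrossing and shared rearing make background and temperature poor explanations.

That leaves the assumption that spontaneous and evoked quanta sample comparable receptors. They can favour different release sites, but the mutant's evoked quanta would have to stay nearly full-sized despite a subunit being deleted throughout the muscle. Nothing here suggests that, and presynaptic compensation is also what I know this mutant to show.

So I would accept the usual reading with considerable confidence. The mutant releases roughly twice as many quanta per impulse, offsetting its weaker response to each. The pilot does not say whether release probability or the available vesicle pool has grown, and it need not do so. Run the recordings as designed, and if the numbers come out this way, use the comparison as your baseline for asking what the compensation requires.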